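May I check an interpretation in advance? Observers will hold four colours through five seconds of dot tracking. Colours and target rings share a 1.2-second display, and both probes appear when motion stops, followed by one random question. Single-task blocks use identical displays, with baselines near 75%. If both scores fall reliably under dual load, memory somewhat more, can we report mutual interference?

Extra visual clutter is the usual objection, but your displays are the same at both loads.

Holding something in mind through another activity does call for a look at timing. If one task begins before the other and ends after it, the loss can shift onto that longer task, probably through priority given to the shorter. That is how tracking placed inside a colour retention interval can appear to cost memory without paying anything itself.

But this requires one task to enclose the other. Yours start together and are probed together, and observers learn only afterwards which single answer to give. There is no nesting to correct. Calculate each cost as logit single-task accuracy minus logit dual-task accuracy, and report mutual interference as planned, without assigning it specifically to encoding or storage.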